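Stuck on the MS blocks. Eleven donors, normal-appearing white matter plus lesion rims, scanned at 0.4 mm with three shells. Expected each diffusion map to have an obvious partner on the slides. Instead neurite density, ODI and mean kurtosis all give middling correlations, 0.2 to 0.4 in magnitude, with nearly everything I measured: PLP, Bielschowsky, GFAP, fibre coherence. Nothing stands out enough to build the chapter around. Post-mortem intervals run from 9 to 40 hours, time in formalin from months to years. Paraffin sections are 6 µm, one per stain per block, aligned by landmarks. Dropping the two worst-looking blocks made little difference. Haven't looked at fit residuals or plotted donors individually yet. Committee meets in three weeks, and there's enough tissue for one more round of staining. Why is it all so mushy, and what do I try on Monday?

My best bet is that pooling is blurring two things. Donor differences in fixation and post-mortem interval shift both diffusion and staining, while lesion severity changes myelin, axons and glia together. That would make everything correlate moderately with everything, and dropping two blocks wouldn't help. The diffusion maps also share one signal, so you shouldn't expect exclusive partners.

On Monday, plot each donor separately, colouring by tissue class, for two pairs chosen in advance: neurite density against PLP, and ODI against coherence. Clear slopes with different offsets would implicate donor effects, which you can handle by centring within donor and fitting a mixed model. Separate rim and normal-appearing clusters with no slope inside either would implicate severity. In that case add tissue class. You can plot the offsets against formalin time and post-mortem interval, but eleven donors won't separate those reliably.

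Either way, check how the four slide measures correlate within donors, then enter them together and ask what each explains beyond the others, testing on held-out donors. Even outside lesions, less coherent white matter can have less myelin, so coherence alone may pick up a density effect. If so, its link with neurite density should fade after adjustment while its link with ODI remains.

Next come the residuals and parameter histograms. NODDI's default parallel diffusivity of 1.7 µm²/ms is too high for fixed tissue. If you see shell-dependent residuals or values stuck at their bounds, refit over roughly 0.4 to 1.0 and try an immobile water compartment.

If the fits are fine but individual donors still look mushy, sampling is the likely limit, since a 6 µm section covers just 1.5% of a voxel's thickness and rims are unforgiving of misalignment. Average over 1 to 2 mm regions and keep that scale if the relationships sharpen. For ODI, use only regions where fibres lie near the section plane.

The remaining tissue can wait until Friday. If sampling is the problem, spend it on three spaced levels of PLP and neurofilament, with all donors in one run per stain. For the committee, bring the donor plots and the shared versus unique variance. If nothing specific survives, the chapter can argue that these metrics track overall tissue damage in this material.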